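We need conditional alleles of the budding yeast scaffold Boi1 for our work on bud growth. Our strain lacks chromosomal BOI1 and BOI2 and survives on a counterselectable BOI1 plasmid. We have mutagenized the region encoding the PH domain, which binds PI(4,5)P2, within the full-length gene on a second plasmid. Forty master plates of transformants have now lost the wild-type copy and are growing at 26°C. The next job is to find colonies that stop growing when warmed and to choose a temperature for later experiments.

1. Replicate every master to 26°C, 35°C, and 37°C, and score after two days. This step matters most. Mutants altered near the lipid pocket can fail at 35°C yet grow at 37°C, possibly because heat raises PI(4,5)P2 enough to offset weak binding. Comparing only 26°C with 37°C discards them, and retesting cannot recover colonies nobody kept. If you can afford just one warm plate for full-length Boi1, use 35°C.

2. Pick everything that grows at 26°C and fails on either warm plate. Recovery at 37°C can be real, so it is no reason to reject a colony.

3. Spot candidates and all designed mutants beside wild type at 26, 30, 35, and 37°C. Check each incubator with a thermometer, since two degrees can change the answer. Repeat any reversal, then adopt the temperature of worst growth as that allele's restrictive condition. It alone will suffice afterward.

4. Record each temperature separately. If a strain passed only at 26°C and 37°C, write that intermediate temperatures are untested and its sensitivity is unresolved.

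5. Rerun the series after any construct change, because a substitution may behave differently in the isolated domain. Dosage may also matter, so return to centromeric plasmids and shuffling if integration yields nothing.

6. To probe compensation, overexpress Mss4, the kinase that makes PI(4,5)P2, at the restrictive temperature beside an empty-vector control. Better growth supports the lipid explanation without proving it, and some alleles may not respond.

The evidence for reversal is limited to a few related alleles in one background. Its frequency is unknown, and screens at 37°C can succeed, so keep both warm plates when adapting this entry to another gene.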